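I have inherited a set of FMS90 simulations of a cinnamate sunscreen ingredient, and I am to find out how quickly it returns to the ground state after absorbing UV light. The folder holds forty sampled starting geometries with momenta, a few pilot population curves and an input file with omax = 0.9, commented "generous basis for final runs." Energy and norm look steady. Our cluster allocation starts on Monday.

That 0.9 catches my eye, because FMS90 reads omax twice. A back-propagated child must overlap every existing function by less than omax, which explains the comment. But at the spawning point, it must also overlap its parent by more than omax. I would be discarding every child that is not nearly a copy of its parent, and the sunscreen could appear to stay excited too long. Steady energy and norm cannot tell me about functions that were never created.

I will use 0.5 for production and repeat a subset at 0.4 and 0.6 with the same geometries and momenta. That window rests on limited evidence, so if my curves separate, I will count accepted spawns and see which test refused the rest.

The coupling threshold can matter even more. I will plot coupling magnitudes from low-threshold pilots and put csthresh where the peaks begin. I will also keep the standard widths and hold poptospawn at 0.01. If the curves agree, I can call the lifetime stable, although its accuracy remains a separate question.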